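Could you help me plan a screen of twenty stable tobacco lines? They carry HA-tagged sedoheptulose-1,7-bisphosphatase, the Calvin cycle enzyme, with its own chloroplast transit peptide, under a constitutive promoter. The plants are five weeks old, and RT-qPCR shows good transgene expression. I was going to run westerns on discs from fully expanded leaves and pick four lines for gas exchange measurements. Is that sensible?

Yes, use the leaf discs. Leaf blots can mislead when a regulatory protein, such as a transcription factor that normally acts in shoot apices, is broken down in leaves despite being transcribed there. That calls for sampling its native tissue and testing living cells with MG132. Your protein is a photosynthetic enzyme that normally accumulates in leaf chloroplasts, so you are already sampling the right place and can skip those extras.

Punch discs from the youngest fully expanded leaf of each plant on the same morning, avoiding the midrib, and freeze them at once. Include untransformed tobacco. Extract in denaturing buffer, load equal total protein, verify the transfer and probe with anti-HA. Look for a band matching the mature enzyme plus its tag, allowing for removal of the transit peptide.

Normalize unsaturated bands to a total protein stain, and confirm your four preferred lines with fresh discs. Before starting gas exchange, compare their enzyme activity with wild type, because the blot cannot tell you whether the tagged enzyme works.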